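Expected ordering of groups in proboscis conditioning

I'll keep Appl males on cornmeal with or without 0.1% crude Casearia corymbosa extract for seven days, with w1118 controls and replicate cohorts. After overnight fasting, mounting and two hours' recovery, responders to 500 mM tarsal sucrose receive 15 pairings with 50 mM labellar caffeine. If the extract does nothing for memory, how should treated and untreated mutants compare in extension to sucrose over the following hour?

Proboscis extension reports the balance between sucrose drive and learned suppression, provided that the fly can still move normally. Remembering the caffeine pairings lowers extension, so an extract could imitate better memory by weakening appetite or movement, or hide it by increasing hunger.

One possibility is that a week on unpalatable food changes nutritional state. To separate the groups, that difference would have to persist through a common overnight fast and alter responses to 500 mM sucrose, a near-maximal stimulus. Selecting responders also removes flies with gross sensory or motor defects. With only 0.1% extract in otherwise complete food, a large residual effect is unlikely.

Another possibility is that dietary bitter compounds change sensitivity to caffeine, and hence the strength of training. However, the flies have been off the extract overnight, and 15 applications of 50 mM caffeine provide a strong punishment. A modest sensory shift should change little, and nothing given suggests a large one.

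If the extract does nothing for memory, treated and untreated Appl males should extend at about the same frequency and recover along similar curves over the hour. Assuming the mutants show their expected memory deficit, both groups should extend more often than trained w1118 flies, which retain more suppression. Should treated mutants instead extend less, sucrose-only and caffeine-avoidance tests would help confirm that the difference reflects memory.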